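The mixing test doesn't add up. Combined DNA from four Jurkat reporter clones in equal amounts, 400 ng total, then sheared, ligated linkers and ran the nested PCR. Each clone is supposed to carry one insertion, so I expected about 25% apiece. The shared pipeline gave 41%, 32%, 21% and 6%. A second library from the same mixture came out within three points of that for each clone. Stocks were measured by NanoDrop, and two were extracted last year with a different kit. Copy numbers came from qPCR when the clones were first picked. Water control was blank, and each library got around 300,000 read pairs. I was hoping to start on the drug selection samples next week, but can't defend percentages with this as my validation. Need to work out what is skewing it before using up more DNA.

My first suspect is that the mixture wasn't equal. NanoDrop counts RNA and degraded DNA, and two stocks came from a different kit. Your replicate makes random sampling unlikely, though the 6% clone is low enough to have a second problem.

Work through these in order, since they use little or no DNA.

1. Measure all four stocks with a Qubit dsDNA assay and check their integrity on a gel or TapeStation. Recalculate the expected shares from the volumes you mixed. If the older stocks are the two low clones, that is a strong hint. Re-extract with RNase if needed.
2. Find out whether the pipeline reports reads or molecules. Nested PCR can reproducibly favour certain junctions, so recount by UMIs or distinct shear points. At roughly 15,000 genomes per clone, shear points can saturate and look falsely even, despite statistical correction, so UMIs are the better test.
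3. Look for the low clone's junction among the discarded reads. A repetitive flank, a split site call or a cut site for any enzyme used to remove vector could lose most of it. So could a whole-read identity cutoff, such as 95% in BLAT. If that flank differs from the reference in Jurkat, its reads can fail together, inflating the other three clones. Realign with BWA-MEM, filtering on mapping quality and an intact junction instead of identity, and see whether the 6% jumps. Filtering and merging problems can be fixed without a new library.
4. Recheck the clones themselves. The original qPCR may not have distinguished one copy from two, and a culture may since have become mixed. Look for extra sites in the reads and measure vector copies in each current stock by ddPCR.

The deciding experiment is junction-specific ddPCR on the existing mixture, at about 20 ng per well. If it matches the sequencing, your method is reporting an unequal mix correctly. If it gives 25% each, the bias lies in the library or analysis, and if reanalysis doesn't remove it, I'd try UMI linkers, fewer cycles or the other vector end.

Then validate with a requantified equal mix and an uneven one, such as 70, 20, 9 and 1%, and keep the same pipeline settings for every selection sample. You can start the drug selection and freeze pellets meanwhile, holding only the library preparation until that passes.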